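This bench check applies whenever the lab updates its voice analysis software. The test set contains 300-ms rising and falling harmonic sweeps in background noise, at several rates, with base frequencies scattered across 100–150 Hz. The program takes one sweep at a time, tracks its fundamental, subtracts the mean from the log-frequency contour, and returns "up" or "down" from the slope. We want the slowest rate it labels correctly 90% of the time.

1. Identify what drives the answer. Human listeners partly equate high with "up", even when base frequency is randomized, which is why they get odd-one-out trials with matched ranges. This program removes overall height before deciding, so that bias is absent.
2. Present sweeps singly as usual, because comparison intervals would correct nothing.
3. Run equal numbers of rises and falls at each rate, so that chance is 50%.
4. Fit pooled accuracy against log rate and read off the 90% point. Software has no attention lapses to justify a lower criterion.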